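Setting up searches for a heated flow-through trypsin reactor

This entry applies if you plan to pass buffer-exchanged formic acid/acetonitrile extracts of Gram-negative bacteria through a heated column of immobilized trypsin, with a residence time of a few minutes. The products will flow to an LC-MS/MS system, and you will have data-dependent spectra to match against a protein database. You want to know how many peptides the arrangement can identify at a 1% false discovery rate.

Long peptides arise when protein leaves a digest with some trypsin sites uncut. The instrument may fragment them well, but the software never scores sequences beyond its missed-cleavage limit. A search at the usual two can therefore produce a tidy report while omitting much of the sample.

In brief, hot microwave digests of such extracts from E. coli, P. aeruginosa or S. enterica, permitting five typically gives double to triple the peptide identifications. It is not known whether this carries over to flow reactors, so test yours.

1. Start with a limit of five, and open the mass range to 6,000 Da, with length and charge settings to match.
2. Reprocess that same file at four, three and two, preserving the 1% false discovery rate and every other parameter.
3. Compare the numbers of peptides, and explore higher limits if the trend is still upward at five.

A large gain means the reactor is cleaving incompletely, and its digestion conditions deserve review. Make the higher limit your default when it adds substantially to the count. When the count is unchanged or lower, set two.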